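Judging by test errors alone, you could pick the wrong molecular energy model. In some models, setting the single-atom energies from the training average slightly improves the score. Yet it declares loose atoms as stable as the molecule, and unsampled energy barriers can come out as drops, probably because the fitted interactions lack a deep binding well.

More generally, when one term is dictated wrongly, the adjustable terms bend to make up for it, and the result can still look good.

Exercise.

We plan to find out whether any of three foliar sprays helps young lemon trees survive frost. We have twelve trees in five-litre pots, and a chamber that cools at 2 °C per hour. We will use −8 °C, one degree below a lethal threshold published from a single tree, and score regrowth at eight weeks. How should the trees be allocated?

Solution. The threshold tempts us to dictate one term, untreated survival, leaving the treatment effect to take up any error. Zero survival corresponds to the preset atomic energies, and protection to the fitted interactions. Since zero can only be too low, a useless spray could look effective. Unlike an atom's energy, however, the right value cannot be computed. It costs trees.

One death is compatible with survival as high as 95%, and a slightly harsher repeat of a "lethal" exposure can leave half the subjects alive. Therefore allocate on the assumption that some controls will live. Two survivors among four sprayed trees, beside one dead control, would be no evidence of protection (one-sided Fisher's p = 0.6).

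Drop two sprays. Randomise six trees to the most promising one and six to water, and freeze them together. Even this detects only very large effects: 4/6 against 0/6 gives p = 0.03, but 6/6 against 3/6 gives 0.09. To distinguish 90% survival from 50%, obtain about 26 trees per group.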